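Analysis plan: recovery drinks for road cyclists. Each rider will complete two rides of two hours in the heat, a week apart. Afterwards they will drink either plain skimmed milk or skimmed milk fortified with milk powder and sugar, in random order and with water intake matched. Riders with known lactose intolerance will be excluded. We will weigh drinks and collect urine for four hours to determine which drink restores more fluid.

The fortified milk delivers extra carbohydrate just when exercise may have impaired absorption. Even in screened riders, unabsorbed sugar can increase stool water enough to cancel a urine saving. We will therefore weigh every stool after each drink, entering zero when none is passed, and ask about later diarrhoea.

Retained water will equal water consumed minus urine, stool water, and sweat and respiratory losses. We will calculate stool water at 75% and 90% of stool mass and show each rider's difference between drinks. If the ranking changes across that range, we will report it as unresolved.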